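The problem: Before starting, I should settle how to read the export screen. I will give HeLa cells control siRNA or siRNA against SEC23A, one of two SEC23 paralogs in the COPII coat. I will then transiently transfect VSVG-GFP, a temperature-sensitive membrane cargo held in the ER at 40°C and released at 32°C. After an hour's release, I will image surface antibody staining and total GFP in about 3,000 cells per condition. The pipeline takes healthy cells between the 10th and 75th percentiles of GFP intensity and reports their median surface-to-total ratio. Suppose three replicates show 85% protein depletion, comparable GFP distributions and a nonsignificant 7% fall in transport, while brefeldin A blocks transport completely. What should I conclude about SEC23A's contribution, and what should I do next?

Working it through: The tempting reading is that SEC23A is dispensable because SEC23B covers for it. The screen, however, measures only low and moderate expressers, so that reading assumes their behaviour holds at every cargo load. Nothing reported tests this.

If the assumption is false, the mechanism is simple. SEC23B and the remaining 15% of SEC23A provide enough coat for a modest wave of VSVG, but saturate when more is released at once. Transient transfection spans a wide expression range, and the 40°C hold stores that cargo in the ER. The cells most likely to fail would be the brightest quarter, which the pipeline discards, while the median further mutes any defect near the upper cutoff. Comparable GFP distributions show that the conditions carry similar loads, but say nothing about how each handles the largest ones.

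Other explanations fare differently. Failed knockdown is excluded by the protein measurement, although the residue may still function. A dead assay is excluded by brefeldin A, although detecting a complete block does not prove sensitivity to partial slowing. An hour could allow delayed cargo to catch up, which remains possible and would also hide defects best at low load. Very bright cells can be stressed or saturate the detector, but that argues for comparing healthy, unsaturated cells at matched brightness, since controls share those problems.

Spare capacity at moderate load is thus at least as credible as full redundancy, though a defect in bright cells remains a hypothesis. The supported conclusion is only that 85% depletion causes no detectable loss of one-hour surface delivery within the gate, with the confidence interval around 7% setting the limit.

The next step needs no new cells. The existing images should be reanalysed without the upper percentile cutoff, plotting transport against total GFP in shared intensity bins for each replicate. A gap that widens reproducibly with load would indicate that SEC23A supplies export capacity, subject to rescue with an siRNA-resistant construct. Overlapping curves would make SEC23B co-depletion the right follow-up.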